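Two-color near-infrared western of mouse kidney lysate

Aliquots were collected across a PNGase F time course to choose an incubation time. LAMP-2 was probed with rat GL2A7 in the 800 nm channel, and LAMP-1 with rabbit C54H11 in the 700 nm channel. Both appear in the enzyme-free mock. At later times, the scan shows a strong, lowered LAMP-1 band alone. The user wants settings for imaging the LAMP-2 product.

The likely cause is that GL2A7 no longer recognizes digested LAMP-2, which scanner settings cannot fix. The intact mock and shifted LAMP-1 argue against degradation or failed transfer.

Rerun the aliquots with an antibody validated on deglycosylated mouse LAMP-2, such as a suitable isoform-matched tail antibody, and look near 40-50 kDa. Choose your incubation time from that band's shift, because fading GL2A7 fluorescence does not prove complete digestion. Experience with this clone is limited and varies among laboratories, so confirm the diagnosis by comparing both antibodies on one digest.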